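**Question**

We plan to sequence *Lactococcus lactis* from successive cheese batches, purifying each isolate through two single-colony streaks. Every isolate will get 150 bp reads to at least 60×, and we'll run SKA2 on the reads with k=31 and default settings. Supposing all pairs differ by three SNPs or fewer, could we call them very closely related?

**Best answer**

Mixed cultures are the usual worry, but your repeated streaking deals with that.

A subtler issue is that you'd be arguing from few differences after applying a fixed evidence threshold. Such thresholds erase real cases whenever their signal falls near or below the line. SKA2 discards k-mers seen fewer than five times, and at about 20× this can remove most true SNPs and create a falsely tight cluster. At that depth, you'd choose a cutoff with `ska cov`, typically 3, to recover about 90%.

The loss requires true k-mers to be scarce, though. Your 60× gives k-mer coverage of about 48 before quality filtering, which leaves ample room above five, and the defaults work well there.

So yes, you could call them very closely related at the sites compared. Run `ska build` as planned, and report the depth and default threshold with your distances.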